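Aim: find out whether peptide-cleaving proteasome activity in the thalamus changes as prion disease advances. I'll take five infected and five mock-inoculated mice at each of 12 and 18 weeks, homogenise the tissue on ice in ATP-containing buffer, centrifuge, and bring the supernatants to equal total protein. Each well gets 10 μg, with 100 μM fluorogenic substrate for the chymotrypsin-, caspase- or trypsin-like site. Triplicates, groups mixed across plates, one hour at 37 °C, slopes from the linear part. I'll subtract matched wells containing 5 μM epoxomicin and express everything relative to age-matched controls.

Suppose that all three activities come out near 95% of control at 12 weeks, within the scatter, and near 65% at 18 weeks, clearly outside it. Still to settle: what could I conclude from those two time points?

The assay measures epoxomicin-sensitive peptide cleavage per unit of soluble protein. One concern is that diseased tissue might make extra proteasomes, concealing impairment of each particle. To hide a 35% defect at 12 weeks, abundance would have to rise by roughly half and almost exactly offset it across all three sites. Some compensation is possible, but such a close match is not the likeliest reading. It would also leave the answer about overall activity unchanged, and at 18 weeks it could only make the defect per particle larger than the measured fall.

A second consideration is that the 18-week thalamus will probably contain fewer neurons and more reactive glia, and some proteasomes could be lost to the pellet with aggregates. For dilution by new protein alone to give 65%, that protein would have to make up about a third of the extract while bringing no proteasomes with it. This is unlikely, since glia have proteasomes too. Changes in cell composition or solubility could still contribute, but they would be explanations for the reduced soluble activity rather than errors in measuring it. The ATP, linear slopes and inhibitor subtraction deal reasonably with complex stability and cleavage by other proteases.

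The supported conclusion is that soluble thalamic proteasome peptidase activity shows no detectable change at 12 weeks and is about 35% below age-matched controls at 18 weeks. The deficit therefore becomes measurable somewhere in that interval, although a small or cell-restricted earlier defect remains possible. The parallel fall at all three sites suggests a shared cause, such as fewer active particles or reduced substrate entry, rather than damage to one catalytic site. Blotting core subunits in supernatant and pellet, with a native gel for assembled complexes, would help distinguish these if the mechanism becomes the next question.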